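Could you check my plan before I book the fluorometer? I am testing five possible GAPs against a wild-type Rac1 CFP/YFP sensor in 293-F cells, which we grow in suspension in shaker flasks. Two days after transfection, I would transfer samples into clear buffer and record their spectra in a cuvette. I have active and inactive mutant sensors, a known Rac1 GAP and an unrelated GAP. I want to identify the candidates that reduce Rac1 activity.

The usual first choice is to read the cells in a cuvette and compare each candidate with sensor alone, and that is right for your experiment.

Trouble can arise when cells grown on a surface are trypsinized for reading. With TC10, this can erase a nearly maximal signal, so GAPs are measured in attached cells and detached cells are used for GEFs. Your cultures already grow in suspension and undergo neither trypsin treatment nor detachment.

Go ahead with the booking. Keep the samples evenly mixed, excite near 433 nm, and scan emission from 450 to 600 nm. After subtracting a sensor-free cell blank, divide the 527 nm signal by the 475 nm signal to obtain R. As routine quality control, check that (R − R_inactive)/(R_active − R_inactive) is comfortably above zero for sensor alone, and that the known GAP lowers R while the unrelated one does not. Then compare candidates across three or more independent transfections. Consistent decreases identify proteins that can reduce Rac1 activity, directly or indirectly.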